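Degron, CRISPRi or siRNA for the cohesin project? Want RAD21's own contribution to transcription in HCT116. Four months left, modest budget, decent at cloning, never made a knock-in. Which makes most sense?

I'd use a degron, provided you obtain the existing HCT116 RAD21-mAID-mClover line from the Kanemaki lab or a repository. It removes RAD21 within an hour or two, whereas CRISPRi and siRNA take days, mixing direct effects with mitotic defects and stress. A first homozygous knock-in could consume your four months.

1. Request the line now, since transfer agreements can take weeks. Prefer the OsTIR1(F74G) version, which has less basal degradation.
2. Use 1 µM 5-Ph-IAA for that version, or 500 µM IAA for the original. Confirm depletion by western blot and mClover flow cytometry.
3. Collect at 0, 2 and 6 hours in triplicate, with vehicle controls and ligand-treated cells lacking the tag. Check cell cycle profiles alongside.
4. Measure nascent RNA by TT-seq or SLAM-seq, because total mRNA lags. If money is tight, use intronic reads from rRNA-depleted RNA-seq.

Pilot with intronic qPCR and aim to submit libraries by week ten. Expect modest changes at most genes. Public PRO-seq data for this line can help you choose pilot genes.

If the line hasn't arrived by week six, use two independent siRNAs at about 10 nM for 48 hours, accepting some indirect effects. CRISPRi makes sense only if you want sustained partial depletion and already have the cells.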